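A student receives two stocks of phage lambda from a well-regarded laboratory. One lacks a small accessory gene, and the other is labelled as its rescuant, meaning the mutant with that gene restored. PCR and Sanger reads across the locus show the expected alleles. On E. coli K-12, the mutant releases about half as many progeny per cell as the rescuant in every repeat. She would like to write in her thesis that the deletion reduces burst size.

**Question 1. What has she established so far?**

She has shown that two stocks differ in burst size. Blaming the deletion assumes that they match everywhere else, which she has not tested. Passage introduces mutations, picking a plaque fixes whichever ones its founder carried, and tubes can be swapped. A pair from an experienced supplier can therefore differ by a dozen or more protein-altering changes, whose effects recur in every repeat. For now, she should report the measured difference, adding that only the target was verified and other mutations have not been excluded.

**Question 2. How can she find out whether the backgrounds match?**

She should sequence the entire genomes of the lysates she assayed, plus the parent if obtainable, and keep further passage to a minimum. After aligning all reads to one reference, she should confirm the deletion's endpoints and search for substitutions, indels, large deletions and foreign DNA, noting any unresolved regions. For each variant, she records its coding effect and its frequency, which is supporting reads divided by total reads at that position. Intermediate values suggest a mixture. She then compares the lists. A true rescuant carries essentially all the mutant's near-fixed variants outside the repair, while many variants private to each cast doubt on its origin.

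**Question 3. What can she conclude from the comparison?**

If only the deletion separates them, she can credit it, allowing for effects on overlapping or adjacent genes. Shared variants cannot alone explain the smaller burst, but unshared ones might. Finding some would weaken her claim without disproving it, since many mutations have no detectable effect. She should then remake and resequence the pair from one clone, or check that independent mutants have small bursts while several strains with the gene intact do not. How often pairs are mismatched is poorly known, so she needs the answer for her own tubes.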